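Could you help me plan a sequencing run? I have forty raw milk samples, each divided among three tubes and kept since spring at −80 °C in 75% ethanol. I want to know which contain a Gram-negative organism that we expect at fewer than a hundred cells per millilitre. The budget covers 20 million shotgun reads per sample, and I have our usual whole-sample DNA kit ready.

With so few target cells, your usual kit would spend almost every read on the animal. Make HostZERO depletion your first choice, since ethanol-stored bacteria can retain enough DNA through host lysis and digestion. Remove the preservative thoroughly from the pellet, add PBS, deplete, and only then break the bacteria open. This is unproven for most species, so try both extractions on divided samples, with unspiked controls and controls spiked before preservation. Commit the rest if depletion lifts your target's share distinctly above background. Check any Pseudomonadaceae increase against sequenced reagent blanks.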